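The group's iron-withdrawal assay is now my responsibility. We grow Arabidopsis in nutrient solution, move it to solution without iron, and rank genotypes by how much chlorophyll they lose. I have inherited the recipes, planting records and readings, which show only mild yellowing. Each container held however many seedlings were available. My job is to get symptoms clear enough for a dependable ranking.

My first instinct is to add plants and stop changing the solution, so the roots mop up leftover iron. But they would also draw down manganese and zinc. Iron-starved roots take in extra amounts of both through their induced transporters, and this probably accounts for some of the chlorosis. Packing the containers would make the leaves greener.

So I will start with the planting records and work out concentration × volume ÷ plant number for both metals. A genotype that germinated well may have looked tolerant simply because it was crowded.

For the next run I want 400 ml for every plant, falling back to 100 ml throughout if shelves are scarce. Replication will come from more containers. Manganese and zinc stay at normal Hoagland levels, and sulphate stays adequate. The effect of renewal is untested, so everything gets one schedule.

The evidence is narrow, so I will pilot a few densities with matching iron-fed controls and choose by young-leaf chlorophyll. If symptoms remain faint, I will measure leaf manganese, zinc and iron before hunting for contamination.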